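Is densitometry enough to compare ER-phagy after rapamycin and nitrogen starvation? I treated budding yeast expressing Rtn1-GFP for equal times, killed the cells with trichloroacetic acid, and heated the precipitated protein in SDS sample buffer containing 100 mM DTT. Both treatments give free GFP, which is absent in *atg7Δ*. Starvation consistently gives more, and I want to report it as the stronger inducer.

The standard score, free GFP / (free GFP + full-length protein), has one relevant flaw: it misses reporter that reaches the vacuole but escapes digestion. That matters when living cells receive DTT, which can inhibit vacuolar proteases and distort a comparison with starvation.

Your DTT went in after the cells were dead, so it could not affect processing in their vacuoles. Go ahead with densitometry, using unsaturated bands and biological replicates, and subtract the untreated fraction. If starvation still scores higher, report it as stronger at your chosen time and rapamycin dose.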